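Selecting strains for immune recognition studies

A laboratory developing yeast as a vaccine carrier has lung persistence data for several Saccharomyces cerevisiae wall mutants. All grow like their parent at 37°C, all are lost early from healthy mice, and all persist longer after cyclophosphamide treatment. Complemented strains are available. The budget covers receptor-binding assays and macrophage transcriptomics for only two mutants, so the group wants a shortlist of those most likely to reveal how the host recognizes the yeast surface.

Ranking by the size of the rescue could spend the budget on strains that simply tolerate heat poorly. A healthy mouse moves from about 36.5°C by day to nearly 38°C at night, and a mutant that thrives at 37°C may stall at that peak. Cyclophosphamide can lower body temperature by about 1°C, selectively relieving such a mutant. Qualify each candidate before ranking it.

First, grow parent, mutant and complement at their routine culture temperature and at 36, 37, 38 and 39°C. This is the most informative step. Use liquid curves and agar dilution spots, since severity can differ between them. Check medium-filled central and outer wells with a calibrated probe, aiming for ±0.2°C.

Second, divide mutant growth rate by parent growth rate at each temperature in at least three independent runs. The ratio allows for slowing of the parent. Map any decline in half-degree steps and confirm that complementation removes it.

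Third, record core temperatures in drug and vehicle groups during light and dark phases, before and throughout the experiment. Flag any mutant whose ratio is worse at vehicle temperatures than at treated temperatures.

Fourth, calculate each group's deficit as mean log10 parent burden minus mean log10 mutant burden. Cooling and immunosuppression can both reduce it, so a significant strain-by-treatment interaction cannot clear a flagged strain.

Finally, retest flagged strains with treated mice warmed to control core temperatures, or with a targeted depletion verified to work without changing temperature. Rescue lost on warming points to heat sensitivity. Rescue retained at matched temperatures supports immunity or another drug effect.

Shortlist mutants whose rescue survives temperature matching, or whose relative growth and viability remain constant across the measured range. Keep the others in reserve, since both mechanisms can operate together. Evidence for rescue by cooling is limited and indirect, so base exclusions on your own measurements.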